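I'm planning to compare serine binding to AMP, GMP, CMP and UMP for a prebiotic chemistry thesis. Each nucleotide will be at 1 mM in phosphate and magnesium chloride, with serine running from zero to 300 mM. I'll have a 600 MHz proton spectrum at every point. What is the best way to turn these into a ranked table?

The customary route is one convenient peak per nucleotide, which can let the peak choose your winner. This happens for AMP with glycine, and serine deserves the same scrutiny.

Assign every resolved, nonexchanging proton and give each its own fit to δ = δ₀ + Δδmax·[Ser]/(Kd + [Ser]). Unless Kd is far above 1 mM, use the quadratic form. Graph log Kd with bootstrap intervals against observed movement, flagging plateaus. Leave a nucleotide unranked if all its traces are straight.

When disagreement is absent, or limited to small or barely curved traces, tabulate one global Kd beside the per-proton range, letting δ₀ and Δδmax vary by proton. Global fitting is more precise than averaging for proteins, but hasn't been shown here to recover true affinity. When large, plateauing traces disagree, give each its own row and inspect pH, magnesium and referencing.

Rebuild the table without each proton, flagging values that depend on a single good curve. Claim gaps that exceed their uncertainty and withstand every informative deletion. For any reversal, name the proton and take that pair to a second technique.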